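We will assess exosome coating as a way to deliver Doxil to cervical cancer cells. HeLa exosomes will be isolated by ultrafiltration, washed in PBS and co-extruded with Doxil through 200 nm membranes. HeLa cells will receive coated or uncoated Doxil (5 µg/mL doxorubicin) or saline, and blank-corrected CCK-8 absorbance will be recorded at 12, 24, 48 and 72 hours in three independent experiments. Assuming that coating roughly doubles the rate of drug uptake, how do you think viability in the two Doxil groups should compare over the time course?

I start with what has to happen between uptake and a lower CCK-8 signal. The liposomes must release doxorubicin inside the cell, the drug must reach the nucleus, and the damage must become growth arrest or death. That takes time, so I expect little separation at 12 hours even with doubled uptake.

My first concern is that the dose could kill nearly everything in both groups and hide the advantage. At about 9 µM, free doxorubicin would do that to HeLa cells within two or three days. Doxil, however, holds its drug tightly, and its PEG layer slows uptake, making it much less potent in culture. To erase the comparison, uncoated Doxil would have to be almost maximally effective by 24 hours, which seems unlikely. Some compression of the gap by 72 hours is more plausible.

I also wonder whether extrusion could release drug and make the coated preparation more toxic for the wrong reason. Leakage of several percent could contribute, given the potency of free drug. But Doxil particles are roughly 90 nm across, smaller than the 200 nm pores, and their drug is largely precipitated inside a rigid membrane, so I expect limited loss. Leakage would affect how much of the benefit I attribute to coating, without reversing the order, and Doxil extruded alone would provide a check.

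I therefore expect viability relative to saline to fall in both groups, and to fall sooner and further with coated Doxil. The groups should be close at 12 hours, separating by 24, and clearly apart at 48. Coated Doxil should remain lower at 72 hours, although the gap may narrow. Doubled uptake need not halve viability: as a rough illustration, 60% viability with uncoated Doxil might correspond to 35 to 45% with coating.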